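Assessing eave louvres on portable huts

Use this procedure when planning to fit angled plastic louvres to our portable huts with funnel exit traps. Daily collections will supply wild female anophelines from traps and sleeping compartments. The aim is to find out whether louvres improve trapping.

1. Run louvred and open huts together, rotating treatments and sleepers. Labs' results differ, so our design needs its own check.
2. Report trap and compartment counts by species. With double 3D-Screen traps, baffles can raise the trapped share about 20 percentage points, with emptier rooms and no detectable extra catch. Louvres might do likewise.
3. Estimate louvred-to-open ratios for both counts, adjusting for hut, sleeper and date, since these also affect catches.
4. Approve louvres for extra capture only if the trap ratio's confidence interval lies above one.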